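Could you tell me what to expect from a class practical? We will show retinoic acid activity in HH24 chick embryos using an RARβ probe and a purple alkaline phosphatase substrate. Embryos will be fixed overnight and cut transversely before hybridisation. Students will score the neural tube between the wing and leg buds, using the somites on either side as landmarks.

Probe penetration is the usual fear in embryos this large, but hybridising on sections removes it.

I did pause over your letting one response speak for a whole pathway. That misleads where cells receive a signal but lack something else needed for that particular response. In the late chick tailbud, for example, RARβ stays faint despite active signalling, possibly because of how its response element is read, and Crabp2 is the better probe.

Your students, though, will score trunk neural tube flanked by somites, exactly where RARβ reports well. Expect clear purple staining there, and let them read it as qualitative evidence of retinoic acid activity. Go ahead with RARβ and your ordinary protocol.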